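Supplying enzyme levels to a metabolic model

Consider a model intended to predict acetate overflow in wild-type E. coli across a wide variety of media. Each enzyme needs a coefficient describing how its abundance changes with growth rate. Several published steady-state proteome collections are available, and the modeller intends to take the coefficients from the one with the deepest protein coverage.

Growth slopes for the same E. coli protein often differ between datasets, even in sign, for reasons still unresolved. Even an excellent collection cannot be counted on for general coefficients.

Use independent collections covering many conditions. Regress ln(copy fraction) on growth rate within each, compare the slopes, and carry each set through the model. Present any consensus coefficient as a weighted average of those collections, unproven for new data. Keep the overflow predictions they share. Where they diverge, report every version and treat those resting on one collection as unconfirmed.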